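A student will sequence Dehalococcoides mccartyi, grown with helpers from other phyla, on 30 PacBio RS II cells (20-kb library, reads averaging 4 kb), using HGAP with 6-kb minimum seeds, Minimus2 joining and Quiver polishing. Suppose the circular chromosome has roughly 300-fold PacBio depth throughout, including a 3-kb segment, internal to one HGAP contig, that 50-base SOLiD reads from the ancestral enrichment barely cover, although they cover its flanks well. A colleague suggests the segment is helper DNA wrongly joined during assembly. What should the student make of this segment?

The telling detail is that PacBio depth stays at about 300-fold across the segment, which is only half the length of the shortest seed read. A false join is conceivable in a mixed culture, but it would need a repeat or chimeric read to connect the two genomes. HGAP corrects each seed against many other reads, so one-off chimeras are generally split or discarded. Helper DNA would also tend to have its own depth, set by that organism's abundance, with alignments breaking at the joins. Here the depth is even, and the segment lies inside one contig, so Minimus2 joining did not create it. With reads averaging 4 kb, roughly dozens should run from one flank through the segment into the other, as the existing Quiver alignments can show.

The student should therefore keep the segment as a real part of the chromosome in the sequenced culture. Misassembly is a poor explanation.

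The SOLiD reads describe an earlier population, sampled with a different technology. Good flank coverage with little in between suggests that the segment was absent or rare at this site in the ancestral enrichment, and that cells carrying it later became dominant. Extreme base composition, or discarding 50-base reads that map to several places, could also leave such a gap. Annotating the segment for mobile-element genes, repeats and GC content will help establish its history.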